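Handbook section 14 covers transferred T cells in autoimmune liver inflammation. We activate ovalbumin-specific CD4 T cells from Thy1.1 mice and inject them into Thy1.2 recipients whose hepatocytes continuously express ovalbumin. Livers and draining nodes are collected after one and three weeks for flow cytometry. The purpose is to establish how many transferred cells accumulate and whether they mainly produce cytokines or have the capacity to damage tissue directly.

1. Define donors as all live, single Thy1.1+ cells, without requiring CD4. Activated cells facing persistent antigen may yield a large CD4-negative population. In tumours, these cells can be more cytotoxic and less often polyfunctional, so a CD4 gate understates numbers and killing while inflating cytokine co-production. Set the Thy1.1 boundary on antigen-expressing mice given no cells.

2. Protect that population when planning the work. Use no CD4 enrichment at harvest, because discarded cells cannot be regated. Record purity and CD4 expression before injection so that you know what went in.

3. Divide donors by CD4 and measure the negative fraction, f, in an unstimulated aliquot, because restimulation can itself lower CD4. Repeat for every organ and harvest. Widening the gate to dim events will still miss negative cells.

4. Report counts, granzymes A and B, and peptide-induced IFN-γ and TNF-α for all donors and both subsets. Total donors equal the CD4-positive count divided by (1 − f). An overall frequency is (1 − f) × the positive subset's frequency + f × the negative subset's frequency.

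5. Verify the negatives, since contaminating events would inflate f. They should express TCRβ, respond to cognate peptide, and lack CD8, B-cell, NK, myeloid and erythroid markers. Stain CD4 after permeabilisation to look for internalisation.

6. Measure killing directly, since granzyme only suggests it. Sort both subsets and incubate each for 16 hours, at ten effectors per target, with an equal mixture of differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide. Percent killing is 100 × (1 − R/R₀), where R is the surviving cognate-to-irrelevant ratio with effectors and R₀ is that ratio without them.

7. Interpret cautiously. The evidence comes from one specificity in mouse melanoma and may not hold in liver. If your f is negligible, CD4 gating changes little. Claiming conversion requires stringently sorted input, because rare negative cells could have expanded.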